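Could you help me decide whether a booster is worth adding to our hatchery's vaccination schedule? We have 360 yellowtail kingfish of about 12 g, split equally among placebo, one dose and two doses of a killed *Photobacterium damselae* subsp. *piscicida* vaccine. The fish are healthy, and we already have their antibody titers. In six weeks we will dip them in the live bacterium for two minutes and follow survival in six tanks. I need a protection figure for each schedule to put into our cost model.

Your cost model depends on enough placebo fish becoming ill, and the dip as planned is unlikely to achieve that. This bacterium seems to cross healthy kingfish skin poorly, so mortality stays low and erratic even at 10⁷ CFU/mL. A useful booster could look worthless. Give each fish a standard entry site, which makes mortality follow dose, and then choose the concentration.

1. Check that your ethics approval includes wounding. Mark the groups, leaving two to three weeks for any implanted tags to heal.
2. About three weeks before challenge, pilot 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL on spare unvaccinated fish from this cohort, cut as in step 4. Allow about 20 per dose across two tanks, and add intact fish for comparison. Evidence for the cut is limited and does not extend to vaccine protection.
3. Confirm that mortality climbs with dose in both tanks. Select the concentration giving about 60–80%, probably 10⁶–10⁷ CFU/mL.
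4. On the day, have a blinded operator anesthetize every fish and make one 1–2 mm scalpel cut on its tail.
5. Promptly immerse the fish for two minutes in aerated seawater at that concentration, verified by plate count.
6. Stock all three groups equally in each tank at about 22°C, noting accidental injuries. Uninjured fish rarely catch this infection from tankmates, and mixing stops tank differences from passing as a booster effect.
7. Because fresh cuts may increase transmission, keep extra cut, sterile-bath fish both in these tanks and on separate water. Losses confined to shared tanks suggest spread, while losses in both suggest handling.
8. Euthanize moribund fish, and test them and survivors by kidney culture and PCR.

For each schedule, calculate relative percent survival as 100 × (1 − vaccinated mortality/placebo mortality). Carry its uncertainty into your costing, and remember that the cut bypasses any protection acting in the skin.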